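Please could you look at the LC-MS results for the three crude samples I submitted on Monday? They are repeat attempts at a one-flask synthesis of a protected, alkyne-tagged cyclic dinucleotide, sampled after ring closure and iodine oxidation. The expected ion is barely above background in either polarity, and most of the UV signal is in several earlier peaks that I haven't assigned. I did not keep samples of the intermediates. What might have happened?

My best bet is that the sequence failed before ring closure, most likely through a wet coupling. I don't have the data files here, but several early peaks would fit monomers on reversed phase. Water hydrolyses the amidite, leaving both halves to give assorted H-phosphonates and phosphates. Check the amidite by phosphorus NMR (near 150 ppm), coevaporate its partner three times from dry acetonitrile and use 1.5 to 2 equivalents of sieve-dried amidite solution.

Next likeliest is failed cyclization, from wet pyridine or hydrolysed condensing agent. Dry the linear dimer from pyridine and use about 3.5 equivalents of fresh DMOCP or your usual chlorophosphate at 10 to 20 mM substrate, adding water and iodine only after closure. The third possibility is that the ring formed but lost protecting groups, especially if the samples waited in basic or iodine-containing solution. Quench with thiosulfate, work up promptly and inject fresh.

Your existing data should distinguish these, so pull the negative-ion spectra under the three largest UV peaks. Monomer masses point to coupling or an earlier step. Relative to your target, plus 2 suggests uncyclized H-phosphonate, plus 18 the linear phosphate and minus 16 incomplete oxidation. Minus 53 or 114 indicates loss of cyanoethyl or TBS, if you use them, and that material may still deprotect to the right product, so keep the crudes. The alkyne normally survives brief iodine treatment, though plus 126 or 254 would reveal iodination. Remember that pyridine gives a large early UV peak, and hold the gradient at 95% acetonitrile to be sure that protected product elutes.

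Next time, run one small batch and sample after coupling and oxidation, detritylation, and ring closure, moving on only when you see the right mass. If it still fails, column the linear dimer and cyclize it separately, which costs a day but removes the accumulated salts and reagents.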